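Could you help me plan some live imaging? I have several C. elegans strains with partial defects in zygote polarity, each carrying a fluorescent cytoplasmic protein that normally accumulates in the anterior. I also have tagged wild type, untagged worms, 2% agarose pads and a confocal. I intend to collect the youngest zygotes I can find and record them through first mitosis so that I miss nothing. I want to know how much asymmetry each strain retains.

Change which zygotes you collect. A coverslip presses on embryos even over soft agarose. Wild type usually copes, but a weak polarizer squeezed while setting up its axis can give variable results. Your control would not reveal this, however carefully you matched the mounts. Let polarity develop inside the mother.

1. Have the confocal and pad ready before cutting. Dissect in M9, mount straight away, and write down when the coverslip touches the pad.
2. Stage immediately by transmitted light and log the delay. Keep a zygote only if its maternal pronucleus is already travelling toward the paternal one, or if it is older but not past your imaging stage. Merely seeing both pronuclei does not qualify it.
3. Discard younger and doubtful embryos. Waiting cannot undo their early compression, so cut more worms when a slide has nothing suitable.
4. Make these decisions for every strain, including wild type, before turning on fluorescence.
5. Image the midplane at nuclear envelope breakdown, and at pronuclear meeting when you can. Analyze the stages separately, since weak gradients can fade in mitosis.
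6. Average a wide stripe along the long axis and scale position to embryo length. Compute (A − B)/(P − B), with A and P the means in fixed anterior and posterior windows and B the background from untagged embryos. PAR-1 RNAi provides a no-gradient reference, expected near one.
7. Plot the ratios against stage at mounting. If the youngest accepted mutants are offset or more scattered, adopt a later cutoff for all strains and confirm it on fresh embryos.

This cheap precaution rests on experience with a single par-1 allele, and the effect's size, direction and mechanism are not established. To test your strains, compare the mean and spread of early and late mounts imaged at the same stage. If you need movies of establishment, try spacers thicker than the embryo and validate that mount against late-mounted embryos.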